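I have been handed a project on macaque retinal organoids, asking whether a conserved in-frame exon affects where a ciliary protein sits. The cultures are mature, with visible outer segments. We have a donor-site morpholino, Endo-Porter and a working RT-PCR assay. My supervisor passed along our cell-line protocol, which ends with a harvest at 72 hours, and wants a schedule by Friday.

That harvest suits cells that dilute the oligo as they multiply. My photoreceptors have stopped dividing and sit in dense tissue, where skipping may accumulate over a month. At 72 hours I could mistake a good reagent for a failure.

I'll start at 10 µM and check lactate dehydrogenase release. Half the treated organoids will get one dose and half will get four weekly doses, with control oligo on both schedules and every feed recorded. On days 7, 14, 21 and 28, I'll divide the skipped signal by the sum of both products and multiply by 100.

My working guess is a third skipped by the end, or better than half with repeats. That guess is thinly supported and may not transfer to macaque, so the harvests must test it. If day 7 disappoints, I'll keep going, because moving to 25 µM or above risks injuring the cells.

Staining belongs at the end. I'll also need protein levels and a knockdown of every isoform before blaming the exon for any change.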